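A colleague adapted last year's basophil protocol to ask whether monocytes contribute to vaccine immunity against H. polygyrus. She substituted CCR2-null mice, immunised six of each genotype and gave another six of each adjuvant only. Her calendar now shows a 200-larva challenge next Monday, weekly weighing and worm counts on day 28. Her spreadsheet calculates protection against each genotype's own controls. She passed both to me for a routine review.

Change the primary comparison now to vaccinated nulls against vaccinated wild types, reporting the difference in worms with a confidence interval. The spreadsheet divides by a group that may be gone by day 28. Adjuvant-only nulls can suffer fatal intestinal bleeding on days 7–9, when larvae leave the gut wall, whereas vaccinated nulls live and clear the infection.

Postpone Monday's challenge until a few unvaccinated nulls have been piloted, since published support is slight and our colony may behave differently. Weekly weighing could miss the whole episode. Agree humane endpoints, watch weight, posture, pallor and faecal blood closely from day 6 to day 10, and necropsy any casualty. If the pilot confirms the danger, take the null controls and matched comparators on day 5 or 6, accepting that this shows establishment and recruitment only.

Add survival to the spreadsheet, and never let a missing group become zero. Wild-type controls can verify the challenge and supply a clearly labelled denominator for protection. Leave out the interaction unless all four groups come through largely intact.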